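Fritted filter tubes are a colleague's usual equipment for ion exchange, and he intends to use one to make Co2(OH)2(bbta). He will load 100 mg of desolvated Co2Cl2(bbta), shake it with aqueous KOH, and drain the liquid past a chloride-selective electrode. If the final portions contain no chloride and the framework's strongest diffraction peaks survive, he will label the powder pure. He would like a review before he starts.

Both tests could pass on a mixture. Aqueous KOH can leave significant Co(OH)2 in this material while chloride leaves and the framework forms, and a frit retains both solids. The finding rests on limited diffraction data and differs between labs, so he needs to examine his own powder.

The main correction is to change the base to ammonia, which largely avoids the impurity. Using a vessel big enough for the liquid, he should give the solid three 24-hour soaks at room temperature, each in 100 mL of fresh 1 M aqueous ammonia, filtering after each. Three days in water follow, with daily changes, until the liquid is no longer basic. He should then filter, rinse with methanol, and dry under vacuum at 160 °C for 12 hours.

Before labeling it, he should analyze the solid for chlorine and search its powder pattern for Co(OH)2 with cobalt fluorescence suppressed. He should expect less than 0.01% chlorine and only framework peaks, and on that result store the batch under nitrogen for use.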